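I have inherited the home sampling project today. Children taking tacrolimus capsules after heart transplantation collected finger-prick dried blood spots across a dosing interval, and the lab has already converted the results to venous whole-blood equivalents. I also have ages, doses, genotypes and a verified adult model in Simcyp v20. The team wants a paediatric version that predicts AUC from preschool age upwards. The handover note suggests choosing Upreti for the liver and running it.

Each spot reflects drug that survived both gut and liver, and only about a fifth escapes the gut. Choosing Upreti leaves intestinal CYP3A4 without ontogeny, whereas Salem loads a maturing gut curve. Following the handover could leave my AUCs roughly double the truth.

I will therefore enter maturing, flat and Upreti gut curves under each liver function, keeping CYP3A5 ontogeny unchanged. Upreti in both organs might remove most of the excess. Evidence for that is thin and mixed, so I must check whether predicted/observed ratios stay near one across ages, including troughs, which may come out low.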